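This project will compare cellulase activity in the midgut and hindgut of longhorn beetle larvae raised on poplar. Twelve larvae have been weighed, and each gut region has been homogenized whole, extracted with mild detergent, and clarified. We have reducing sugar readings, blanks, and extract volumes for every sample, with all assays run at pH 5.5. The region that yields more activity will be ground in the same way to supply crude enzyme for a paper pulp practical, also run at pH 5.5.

We will compare the whole homogenates directly. Such preparations can mislead when the question is where swallowed wood is digested, because they include midgut wall enzymes that probably never contact the particles. That question requires assaying contents apart from walls. Here, the extract itself is the product. Enzyme released from the wall will meet the pulp just as luminal enzyme does, so both belong in the measurement.

We will subtract the matching blanks and confirm that readings fall within the standard curve. For each sample, total activity will equal µmol reducing sugar released per minute multiplied by the ratio of extract volume to assayed volume. Dividing by larval mass will give the yield per gram of insect.

Because each larva supplies both regions, we will calculate the midgut minus hindgut difference within each animal and report its mean and 95% confidence interval. We will choose the region with the higher yield, or the easier one to dissect if the difference is unclear. Results will be described as extractable activity at pH 5.5.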